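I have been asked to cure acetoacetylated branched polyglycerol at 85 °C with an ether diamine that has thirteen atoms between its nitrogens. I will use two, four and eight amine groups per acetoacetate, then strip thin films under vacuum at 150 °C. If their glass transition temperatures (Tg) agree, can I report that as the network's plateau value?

All my feeds are generous, and going beyond what a process needs can undo it. Detergent added to nuclei already freed from thawed shrimp tissue can ruin them, probably by direct attack.

But the extra needs some way to do harm. With 1,3-diaminopropane, a dangling end probably closes a six-membered aminal on its own enamine. That survives stripping without crosslinking, so Tg falls at high feed despite stoichiometric nitrogen, and I would be measuring below the peak.

My spacer would have to close a sixteen-membered ring, which is unfavourable. With long ether diamines in this polymer, stripping lets dangling amines exchange into crosslinks, and Tg levels off. I will run the three feeds as assigned and, if they agree, report their mean as the plateau.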